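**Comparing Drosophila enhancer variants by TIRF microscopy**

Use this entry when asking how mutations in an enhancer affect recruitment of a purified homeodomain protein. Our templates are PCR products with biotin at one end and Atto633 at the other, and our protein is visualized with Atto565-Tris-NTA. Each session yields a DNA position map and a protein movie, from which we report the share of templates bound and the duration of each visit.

The essential step is to clip off Atto633 after mapping and before adding protein. It has been reported to interact with Atto565-Tris-NTA, which can mimic recruitment. Subtracting off-target events cannot correct something confined to DNA positions, and photobleaching leaves a residue that may remain sticky.

1. **Include a restriction site, such as NdeI, about six bases from the labeled primer's 5′ end.** Cleavage then frees the dye on roughly ten nucleotides, which wash away.
2. **Check that the enhancer and its matched mutant each cut once.** A second site could release the binding region or its flanking DNA.
3. **Load and map the variants one after another in the same field.** This identifies each molecule and gives both variants identical conditions.
4. **Keep mapping exposures low and include fiducial beads.** A bleached spot would pass for a cleaved one, and the beads preserve your reference once the DNA is invisible.
5. **Digest with the lasers off and the stage untouched.** This protects the map. Choose enzyme amount and time beforehand by following spot loss to a plateau beside a no-enzyme control. Nearly all spots should disappear.
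6. **Rinse away enzyme, fragments, and digestion buffer.** Any of them could disturb binding.
7. **Reimage, correct drift, and exclude remaining spots.** Those molecules still carry dye.
8. **Start the movie, then inject protein.** This captures the earliest arrivals. Score the saved positions within a radius based on measured offsets, which may be around 40 nm with precise registration.
9. **Stain a spare digested chamber.** Lost DNA would otherwise resemble successful dye removal.
10. **Compare cut and uncut mutant DNA with labeled protein and free label.** Support for the artifact is qualitative and limited to one dye pair on a polystyrene-coated surface, so measure it here. If cutting has no effect, skip digestion in later sessions, but keep the inexpensive site in the primer.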